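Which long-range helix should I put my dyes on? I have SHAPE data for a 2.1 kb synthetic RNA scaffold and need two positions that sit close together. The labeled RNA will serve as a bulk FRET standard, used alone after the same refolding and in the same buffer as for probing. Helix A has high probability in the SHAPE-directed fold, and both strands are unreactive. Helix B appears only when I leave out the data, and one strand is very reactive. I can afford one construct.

Use helix A. A candidate like B deserves a test when you are hunting for functional pairings, because contacts that are transient or need proteins can be open in refolded RNA and get penalized by SHAPE restraints. Your standard, however, will be used under exactly the conditions you probed. You need a helix that most molecules form in that tube, and the SHAPE-directed model is the better guide to that. B's reactive strand counts against it here. Place the dyes across A and confirm the FRET signal as you normally would.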